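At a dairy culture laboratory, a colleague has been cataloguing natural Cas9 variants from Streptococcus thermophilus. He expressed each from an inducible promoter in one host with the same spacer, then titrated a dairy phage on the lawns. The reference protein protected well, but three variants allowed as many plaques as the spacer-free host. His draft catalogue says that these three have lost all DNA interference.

His plates support only the statement that these variants give no detectable phage protection. Weak interference can disappear in a plaque assay, presumably because successive rounds of infection swamp it. Plasmid establishment in single cells may reveal it.

He should induce Cas9 and its RNAs before preparing at least three independent competent batches per strain, including the reference and spacer-free hosts. Separate aliquots receive equal amounts of a compatible empty vector, that vector with the protospacer and a functional PAM, or a matched, known escape mutant.

From selected colonies per microgram, he calculates I = log10(empty / target) within each batch and subtracts the spacer-free value. The reference must reduce target transformation, and the escape plasmid must behave like the empty one. Any reproducible, target-specific drop is activity. An entry of "undetectable" needs a confidence interval that includes zero and excludes a modest effect, provisionally 0.5.

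The advantage over plaques rests on limited E. coli type I-E evidence, so he should confirm it in this host with a known weakened control.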